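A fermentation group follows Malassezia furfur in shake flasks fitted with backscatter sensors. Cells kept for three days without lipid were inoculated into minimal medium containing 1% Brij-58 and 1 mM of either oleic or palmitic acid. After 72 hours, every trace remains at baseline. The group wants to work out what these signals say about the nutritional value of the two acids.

Ordinarily, a flat trace means an unusable nutrient, but that assumes a suitable carrier. Backscatter follows biomass, which requires usable lipid and a carrier that permits growth. Carried-over lipid can supply a little growth, and starvation removes that contribution. Brij-58, although suitable for Saccharomyces synthase mutants, supports no growth of starved M. furfur with either acid. These traces therefore cannot measure nutritional value. Repeat with 1 mM acid in 1% Tergitol NP-40, expecting efficient growth. Since the evidence covers one M. furfur strain, include Tergitol alone, which should support none.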